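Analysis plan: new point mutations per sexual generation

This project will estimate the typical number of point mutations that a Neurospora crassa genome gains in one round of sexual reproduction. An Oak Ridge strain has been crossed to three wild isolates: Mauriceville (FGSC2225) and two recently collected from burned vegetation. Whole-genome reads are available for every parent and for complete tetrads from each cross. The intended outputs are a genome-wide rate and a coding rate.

The unit of analysis will be the parental genome. Wild origin does not guarantee repeat-induced point mutation (RIP), the main source of these mutations. Mauriceville is largely deficient and is not rescued by a proficient mate, so averaging within its cross would roughly halve the estimate.

We will inspect every parent's rid sequence and use the first asci as a pilot test of activity. Mutations segregating 2:2 will be counted once and assigned by flanking polymorphisms, with 3:1 events tabulated separately.

Counts will be divided by simulated-mutation recovery within duplicates (over 65% identity across at least 100 bp), their 400 bp flanks, and the remainder. A parent's rate will equal its corrected total divided by the asci analyzed.

Only genomes with abundant, strand-clustered C-to-T or G-to-A changes in duplicates will enter the typical rate, which will be presented with its spread among strains. Deficient genomes will be reported individually. Because evidence on partial activity and rescue is sparse, each isolate will be classified from its own calls. Coding mutations will be counted directly from the annotation.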